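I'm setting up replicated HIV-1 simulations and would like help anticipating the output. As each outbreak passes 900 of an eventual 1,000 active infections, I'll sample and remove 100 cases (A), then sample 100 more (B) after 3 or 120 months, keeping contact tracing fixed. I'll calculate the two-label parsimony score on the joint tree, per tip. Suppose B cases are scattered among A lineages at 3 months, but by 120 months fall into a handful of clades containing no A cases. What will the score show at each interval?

I'm counting the minimum number of A/B label changes on a tree of 200 tips. The ceiling is 100 changes, or 0.5 per tip, but random mixing falls short of that because neighbours often share a label by chance. I'd roughly expect 60–70 changes for thorough mixing, and fewer if tracing groups cases from the same sample.

Three months allows little turnover, so B draws on much the same lineages as A. After 120 months, each pure B clade needs at most one change, however many tips it holds. Five clades therefore cost at most five changes, and long branches add nothing.

Could sample size create the contrast? Dividing by tips doesn't remove all size dependence, since a fixed handful of clades scores lower as tips are added. But both comparisons have 100 cases per label, and the expected gap is around tenfold. Sample size matters when transferring these values to another design, but cannot explain this difference.

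I expect a high score at 3 months, roughly 0.2–0.35 per tip, and a low one at 120 months, roughly 0.01–0.03, near the floor of 0.005. The drop shows that A no longer represents the lineages circulating a decade later.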